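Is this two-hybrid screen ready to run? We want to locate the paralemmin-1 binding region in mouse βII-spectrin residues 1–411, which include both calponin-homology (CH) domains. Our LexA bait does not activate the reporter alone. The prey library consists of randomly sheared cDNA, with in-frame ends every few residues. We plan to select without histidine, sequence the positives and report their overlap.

**Best answer:** Self-activation is the usual worry, but your bait is silent alone.

You are also inferring function from pieces of a protein, which can mislead when a retained part suppresses the rest. To hide a site, though, that part must accompany it in every piece tested. This happens when β-spectrin is cut only between domains: removing CH1 leaves the first helix of CH2, which probably masks binding, and a strong signal takes a start inside CH2.

Your sheared library already supplies such starts, so many preys will carry the site without the helix. Run it as planned. Take the largest start and the smallest end among the positives, and report that interval as the shared binding region, without claiming that it suffices alone.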